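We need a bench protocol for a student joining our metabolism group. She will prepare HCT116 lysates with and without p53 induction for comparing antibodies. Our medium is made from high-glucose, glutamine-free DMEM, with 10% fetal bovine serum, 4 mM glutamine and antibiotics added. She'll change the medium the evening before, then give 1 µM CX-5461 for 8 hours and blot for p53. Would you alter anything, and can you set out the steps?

I would leave the design alone. CX-5461 needs a higher dose in HCT116 cells that have been deprived of glutamine, where 1 µM moves neither pre-rRNA nor p53. Your base is sold without glutamine, but you add it back to 4 mM, so the cells are in complete medium. There, 1 µM activates p53, and the blot is the only readout she needs.

1. Seed matched dishes so that the cells will still be growing and below confluence at harvest. Prepare enough for every antibody to be tried on the same lysates.
2. Replace the medium with your fully supplemented DMEM on the evening before treatment, about 16 hours ahead.
3. In the morning, dilute CX-5461 to 1 µM in warm medium and apply it to half the dishes. Give the others medium containing the same amount of the stock's solvent.
4. Incubate for 8 hours at 37 °C under your normal culture conditions.
5. Put the dishes on ice, rinse with cold PBS, and lyse in RIPA buffer with protease inhibitors. Clear the lysates in a chilled centrifuge.
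6. Measure protein, bring the samples to the same concentration, and heat them in reducing sample buffer. Freeze whatever she won't use that day in small aliquots.
7. Run vehicle and treated samples in neighbouring lanes, with one pair for each antibody, and transfer them to a membrane.
8. Probe each pair with one p53 antibody at its recommended dilution, along with a loading control. Take exposures in which the bands are not saturated.

She should expect a stronger p53 band in the treated lanes. Have her go ahead at 1 µM and choose the antibody that shows that difference most cleanly, with the least background.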